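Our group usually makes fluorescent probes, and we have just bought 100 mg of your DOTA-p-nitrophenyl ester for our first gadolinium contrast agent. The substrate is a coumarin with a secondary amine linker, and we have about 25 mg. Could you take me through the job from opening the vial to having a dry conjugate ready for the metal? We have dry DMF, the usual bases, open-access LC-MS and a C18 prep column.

This is a single coupling followed by prep HPLC, with no deprotection. Try it on 1 to 2 mg first, then run half your remaining amine so that you have a second attempt.

1. Let the vial reach room temperature before opening, weigh quickly, and return it to the freezer with desiccant. Use plastic tubes and spatulas and ultrapure water, because DOTA picks up stray metals.
2. Dissolve 2 equivalents of ester in dry DMF with 8 to 10 equivalents of DIPEA. For 12 mg of an amine of molecular weight 350, that is about 36 mg of ester, 55 µL of DIPEA and 0.5 mL of DMF, but check the label for the salt form. A little dry DMSO helps if it won't dissolve.
3. Add the amine slowly in 0.3 mL of DMF and stir at room temperature under foil. Yellowing is normal and comes from released nitrophenolate.
4. Check by LC-MS at one hour, four hours and then daily, looking for a gain of 386. It can take about two days. Stop when the amine is nearly gone or DOTA carrying several coumarins starts growing (steps of your amine's mass minus 18). If it stalls, add another half equivalent of ester.
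5. Look for later peaks at 121, 242 or 363 above the product, which are conjugate with extra nitrophenyl groups on the chelator. If present, convert them into product by stirring the mixture at 70 °C for about 3 hours, then recheck. Confirm on your pilot that the coumarin survives warm base.
6. Dilute the cool mixture about tenfold with 0.1% aqueous TFA, check that it is acidic, and filter. Avoid a basic aqueous workup, which can open the coumarin lactone.
7. Purify on C18, starting with 5 to 50% acetonitrile over 30 minutes with 0.1% TFA. Choose fractions by mass, since nitrophenol absorbs near 315 nm and can pass for a coumarin. Two ether washes of the acidic solution beforehand remove most of it.
8. Freeze-dry, repeat from water, confirm purity by LC-MS, and store dark at −20 °C.

The solid will contain TFA and water, so determine its content by quantitative NMR or coumarin absorbance before calculating the gadolinium. If the coupling stays sluggish or messy, switch to DOTA tris-tert-butyl ester with HATU, followed by TFA deprotection, which most coumarins tolerate.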